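A high reading on an MRI perfusion map looks like generous blood flow, but part of it may belong to nearby cerebrospinal fluid. The standard regression declares that fluid silent, so any labelled water in it is counted towards grey matter.

Molecular energy models can go astray through a preset too. Giving lone atoms the average training energy distorts the fitted interactions. Routine tests look fine, yet unexplored barriers may become dips, probably because the binding well is missing. In each case, what is estimated makes up for what was decreed.

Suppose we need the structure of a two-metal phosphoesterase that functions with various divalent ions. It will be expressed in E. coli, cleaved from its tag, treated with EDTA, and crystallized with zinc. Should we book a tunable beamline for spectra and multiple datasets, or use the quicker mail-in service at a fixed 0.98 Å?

The mail-in route makes us decree the element, and refinement will work around a bad decree. Zinc stands where the silent fluid stood, but the error runs the other way. We would be crediting a manganese atom with too many electrons, so its occupancy would fall, and we would publish a partly empty zinc site. Better fitting alone cannot settle this.

Choose the tunable beamline. In an M17 aminopeptidase, manganese from E. coli can outlast EDTA and zinc-only crystallization at both sites, and pass the usual anomalous check near 1 Å. Whether our enzyme does likewise needs testing.

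1. Back-soak to remove free zinc, and measure fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc).
2. Bracket the zinc edge with 0.98 and 1.305 Å datasets from one crystal.
3. Calculate matching anomalous maps. Zinc should lose about four fifths of its signal at 1.305 Å, while manganese should gain.
4. Assign each site from both results, and only then finish refinement.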